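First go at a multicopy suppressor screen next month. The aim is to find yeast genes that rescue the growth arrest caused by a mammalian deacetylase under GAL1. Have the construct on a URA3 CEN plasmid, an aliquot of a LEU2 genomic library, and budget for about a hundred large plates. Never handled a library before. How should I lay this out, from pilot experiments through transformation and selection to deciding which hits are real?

Start by measuring how tight the arrest is, because background decides whether the screen works. Plate 100,000 and a million cells carrying your construct plus empty LEU2 vector on galactose lacking uracil and leucine. Aim for under one escaper per 10,000 cells. If there are more, try other transformants or integrate two copies.

Check that the library is 2-micron. If you need more DNA, electroporate E. coli and harvest plates carrying at least ten times the library's clone count. Then run a pilot lithium acetate transformation with 0.1 to 1 µg, and scale to about 50,000 to 100,000 transformants.

Recover these on about twenty glucose plates lacking uracil and leucine, then pool them and freeze aliquots. Give an aliquot four to six hours in selective raffinose, and spread about 25,000 cells on each of twenty galactose plates, alongside a vector control. Pick colonies over days three to six at 30°C. This leaves plates for a repeat.

Restreak hits, recover their library plasmids through E. coli, and retransform the fresh parent strain. Only those that rescue again count. Sequence the insert ends, group overlapping clones and subclone to identify each gene. Finally, check deacetylase levels by western blot and test an unrelated GAL1 reporter, since plasmids that merely reduce induction, such as those carrying GAL80, are the classic false positives.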